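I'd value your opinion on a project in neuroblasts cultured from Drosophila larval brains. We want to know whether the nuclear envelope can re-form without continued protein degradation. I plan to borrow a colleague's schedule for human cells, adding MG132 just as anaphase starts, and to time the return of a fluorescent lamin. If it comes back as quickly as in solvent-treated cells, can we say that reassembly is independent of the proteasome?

Not from that result alone. Onset dosing with 20 µM MG132 arrests human U2OS and hTERT-RPE1 cells at 37°C, but Drosophila S2 cells at 25°C exit regardless, probably because inhibition arrives too late. For neuroblasts, that is a risk to check, and the S2 window of 30–60 minutes before anaphase may not apply either.

Run a pilot with a chromosome marker. Mark many metaphase neuroblasts, dose them alongside a vehicle dish, and plot each cell's fate against the time from dosing to anaphase onset. Score entire movies, looking for chromatids that stay separated and condensed long after controls exit, since arrested cells may later look like metaphase again.

If cells dosed right at onset arrest, keep your schedule. If the earliest cells exit normally and later ones arrest in anaphase, you have a lag and a usable window. If you see only metaphase arrests, dose individual cells at onset. If nothing arrests, check the stock and concentration. Then measure lamin recruitment at the lead time that the pilot supports.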